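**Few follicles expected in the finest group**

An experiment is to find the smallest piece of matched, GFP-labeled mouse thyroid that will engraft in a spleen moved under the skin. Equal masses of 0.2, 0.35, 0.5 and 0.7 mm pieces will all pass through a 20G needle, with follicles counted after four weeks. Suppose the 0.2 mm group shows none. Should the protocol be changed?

Fine mincing is a problem when the goal is simply a lasting graft. In the mouse spleen, 0.2 mm thyroid pieces injected through a fine needle vanish within a month, while 0.5–0.7 mm pieces through wider needles survive. That is why routine work defaults to 0.7 mm and 20G.

Here, however, the lower size limit is the very thing being measured. The finest pieces are a necessary group, and their loss is a valid result. Replacing them with larger pieces would remove part of the answer. The needle is also constant, so differences between groups cannot be blamed on a change of gauge.

Results differ from lab to lab, and this series provides the check for your own setup. Examine a few animals per group on day one to see whether tissue arrived and stayed. At four weeks, section the remaining spleens serially, count intact follicles every 50–75 µm and note necrosis.

Proceed with all four sizes, record any empty grafts, and report the smallest size that engrafts through this needle.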